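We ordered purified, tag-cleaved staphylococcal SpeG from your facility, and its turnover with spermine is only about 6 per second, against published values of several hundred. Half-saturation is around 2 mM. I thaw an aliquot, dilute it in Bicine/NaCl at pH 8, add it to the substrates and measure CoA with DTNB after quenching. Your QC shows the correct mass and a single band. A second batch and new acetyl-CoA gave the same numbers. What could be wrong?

My best bet is that you are diluting the enzyme without spermine, which can give both low turnover and millimolar half-saturation with perfectly good protein. Spermine binds allosteric sites between SpeG's subunits and appears to prime it, though the mechanism is unsettled. Neither intact mass nor SDS-PAGE would reveal this.

Keep spermine present through every dilution. Dilute the stock to 100 µg/mL in your buffer with 4 mM spermine, then make a 40× working stock in 0.4 mM spermine. Dilute that twentyfold into twice each final spermine concentration, counting the carryover of about 10 µM final. Preincubate at assay temperature, lengthening the time until rates stop changing, and start with an equal volume of 2 mM acetyl-CoA.

The next candidate is adsorption to plastic, since your diluent has no carrier. Use low-binding tubes and 0.01% Triton X-100. You can separate these causes on one plate by comparing your usual dilution, spermine pretreatment, detergent and both, at 0.2 and 2 mM spermine. Preventing adsorption should raise both rates proportionally, whereas priming should help most at low spermine.

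Third, your endpoint may be beyond the linear phase. At 300 per second, 10 nM enzyme would exhaust 0.5 mM acetyl-CoA in about three minutes. Try 0.5 to 1 nM, quench at 30, 60, 120 and 240 seconds, and stay below 10% conversion. Run CoA standards through the same quench, since residual acid suppresses the DTNB colour. Check the complete reaction's pH too, especially if you use spermine free base.

If nothing helps, ask us for size-exclusion runs with and without spermine, looking for aggregation or a shift. Even healthy staphylococcal SpeG can run far smaller than its 240 kDa dodecamer. Before ordering more protein, match the published temperature, pH, salt and acetyl-CoA concentration, and check whether turnover is given per subunit or per dodecamer, which alone makes a twelvefold difference.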